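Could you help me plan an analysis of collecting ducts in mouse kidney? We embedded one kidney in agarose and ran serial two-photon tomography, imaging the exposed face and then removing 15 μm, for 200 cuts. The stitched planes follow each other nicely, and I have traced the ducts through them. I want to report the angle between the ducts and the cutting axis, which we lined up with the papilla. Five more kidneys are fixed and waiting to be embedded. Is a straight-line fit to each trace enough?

A line fit will include any sideways drift of the planes. Neighbours can agree within 20 μm while the ends of the stack differ by a few hundred microns, mostly along one axis. Over your 3 mm, a 200 μm drift would tilt a vertical duct by about 4°. Registering on the tissue could erase real slant, so give the remaining kidneys an independent reference.

1. Mix fluorescent agarose spheres, about 90 μm across, into the embedding medium. Each will span about six cuts, with the same true lateral centre in all of them. Aim for a few hundred per plane.
2. Segment the beads in every stitched plane, for instance with a U-Net and watershed. Fit radially symmetric profiles to get each centre, its uncertainty σ and the radius. Discard poor fits and implausible sizes.
3. Pair beads in consecutive planes by nearest neighbour, keeping those present in at least two physical sections.
4. For bead b in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j), where d is a plane's offset. Fix the first offset at zero and solve for all the others together by minimising Σr²/(σ_bi² + σ_bj²). Repeat for y.
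5. Subtract the offsets from your traces, then fit your lines. In terms of raw displacements, the y–z angle is arctan[(Δy − Δd_y)/Δz].
6. Plot the offsets and their uncertainties against depth, and confirm that beads withheld from the fit now stand upright.

Compare any trend with the direction of blade travel. Pushing by the blade is a likely but unproven cause, and the drift size I quoted comes from one instrument, so yours may differ.

The first kidney is still useful for measurements within a plane. Unless it has some independent positional reference, leave it out of the angle analysis.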